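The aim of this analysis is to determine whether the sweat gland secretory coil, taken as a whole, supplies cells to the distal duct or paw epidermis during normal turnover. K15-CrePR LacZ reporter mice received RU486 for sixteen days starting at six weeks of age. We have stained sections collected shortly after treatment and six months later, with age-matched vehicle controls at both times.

The adult-induced cohort suits this aim, and we will analyze it in the standard way. Induction age matters when a claim requires a purely luminal starting population. Adult K15-CrePR induction marks myoepithelial cells as well, so that kind of study calls for dosing on postnatal days 5–9 and a longer chase. Here the source of interest is the entire coil, and both layers belong to it.

For each mouse, we will divide labeled cells by total cells separately in the coil, distal duct and epidermis. We will compare the two collection times, using the mouse as the unit of analysis and vehicle animals to estimate leak. Label that rises outside the coil beyond baseline and leak would support a coil contribution. Label that stays within the coil would indicate no detectable contribution from the marked cells. We will not assign descendants to either layer.

Experience with this driver differs between labs, so the early sections will also serve to confirm that label began in both coil layers and was confined to the coil.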